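At 10 µM, sumatriptan should occupy only a small share of the outer sites on the drug transporter OCT1, and slightly hasten the export of dobutamine from preloaded cells. Instead, export slows markedly. One possibility is that sumatriptan concentrates within the cell and competes for the transporter's inner face.

The general point is that an addition has two effects: what it does itself, and what it prevents by occupying shared machinery. A forecast that counts only the first can get even the direction wrong.

**Worked case**

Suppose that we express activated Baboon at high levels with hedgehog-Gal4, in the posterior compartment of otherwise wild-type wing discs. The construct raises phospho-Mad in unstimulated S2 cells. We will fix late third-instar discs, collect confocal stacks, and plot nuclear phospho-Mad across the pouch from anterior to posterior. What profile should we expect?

Baboon is the addition, and signalling by the BMP receptor Thickveins is the traffic already under way. Their shared machinery is the type II receptor Punt. Unstimulated cells have little Thickveins signal to interrupt, so extrapolating from them wrongly predicts a bright posterior plateau, and a dark compartment might be dismissed as a technical failure.

Estimate the two contributions separately. Excess activated Baboon suppresses the endogenous signal, probably by withdrawing Punt from BMP complexes. Its direct output cannot be deduced from the analogy, but is known to be blocked here by its preferred substrate, dSmad2. Expect the posterior gradient to sink or disappear, while anterior staining persists.

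To test titration, repeat the profile with Punt co-expressed and with Punt alone. Expect the combination to overshoot, giving phospho-Mad throughout the expression domain, and Punt alone to give no ectopic signal. Read this as support for a limiting partner, allowing that extra Punt may also enhance Baboon's own activity.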